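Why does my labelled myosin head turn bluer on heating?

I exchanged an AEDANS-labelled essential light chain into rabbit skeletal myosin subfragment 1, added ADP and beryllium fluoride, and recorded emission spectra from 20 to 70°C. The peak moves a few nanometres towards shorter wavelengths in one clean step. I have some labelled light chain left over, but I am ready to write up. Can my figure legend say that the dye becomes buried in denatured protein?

Best answer: Measure that leftover light chain first. AEDANS can emit about 5 nm further to the blue on the free chain than on the bound one, so release alone can produce your step. Record unheated free and bound spectra in the same buffer, exciting at 365 nm, then heat the free chain at your original rate. If it starts bluer and shows no step itself, write "probable release from the heavy chain as the regulatory domain melts". If the two spectra match, release alone cannot explain your result.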